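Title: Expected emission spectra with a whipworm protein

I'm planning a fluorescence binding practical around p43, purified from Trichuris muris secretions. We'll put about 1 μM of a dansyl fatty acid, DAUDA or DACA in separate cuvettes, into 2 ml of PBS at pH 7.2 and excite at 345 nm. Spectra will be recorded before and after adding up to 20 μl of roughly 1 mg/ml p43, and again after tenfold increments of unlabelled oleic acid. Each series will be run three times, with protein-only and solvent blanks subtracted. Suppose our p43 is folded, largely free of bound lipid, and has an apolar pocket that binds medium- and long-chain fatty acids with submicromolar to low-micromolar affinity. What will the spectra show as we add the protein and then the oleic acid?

Dansyl fluorescence is weak and yellow-green in water, becoming brighter and bluer in apolar surroundings. Whether that change is visible depends on how much probe binds. Adding 20 μl of 1 mg/ml p43 to 2 ml gives about 0.23 μM protein. With one site and a dissociation constant near 1 μM, roughly a tenth of the probe would be bound. Since bound dansyl is commonly an order of magnitude brighter at the shorter wavelengths, this should be readily detectable, although free probe will still contribute. Dilution is only 1%.

The protein could conceivably bind the dansyl group itself. To mislead, that binding would have to supply most of the signal independently of the fatty acid site. This is unlikely given a largely empty pocket with the stated affinity, and the oleic acid step already tests it, since oleate has no dansyl group and should not readily displace probe from an unrelated site.

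At the highest additions, oleate may form aggregates that take up probe and enhance its fluorescence. This generally requires tens of micromolar or more, so displacement should be evident first. A cuvette containing probe and oleate without protein would identify any late rise.

Each probe alone should therefore give a weak, broad band near 540 to 550 nm. Successive p43 additions should increase the intensity and shift the emission towards the blue, with the bound component at roughly 470 to 500 nm, clearest after subtracting the free-probe spectrum. DAUDA and DACA may differ in enhancement and peak position because their fluorophores sit at different positions on the chain. Oleic acid should then progressively lower the intensity and return the peak towards that of free probe, mostly over roughly 1 to 10 μM, indicating competition for the fatty acid pocket.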